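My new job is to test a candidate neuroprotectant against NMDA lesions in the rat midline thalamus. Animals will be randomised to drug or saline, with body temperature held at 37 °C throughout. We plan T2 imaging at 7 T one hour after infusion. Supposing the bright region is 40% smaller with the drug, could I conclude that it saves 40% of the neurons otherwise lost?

Drugs can appear protective merely by cooling the animal, but our temperature control covers that.

What bothers me is using an early reaction to stand for a permanent outcome. A reaction can spread through tissue that will survive, and a treatment can shrink it without changing what dies.

The brightness reflects oedema. In this preparation it can be clearest in practical terms, and largest, at one hour, with almost none after vehicle, which makes it useful for recognising successful infusions. But it averages around five times the final lesion, and the ratio varies severalfold between rats. Dividing by five won't rescue it. I might credit a drug that only reduces swelling with saving neurons.

So I could claim only a smaller early signal. To test protection, I'll keep the rats for two weeks and trace the neuron-free zone on every fourth 40 µm NeuN section. Low-power cresyl violet could miss about half of it, and more with longer survival. Because findings differ between labs, I'll check scans and both stains against each other in our controls. I won't exclude treated rats for weak brightness, since that could remove the very animals the drug helped.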